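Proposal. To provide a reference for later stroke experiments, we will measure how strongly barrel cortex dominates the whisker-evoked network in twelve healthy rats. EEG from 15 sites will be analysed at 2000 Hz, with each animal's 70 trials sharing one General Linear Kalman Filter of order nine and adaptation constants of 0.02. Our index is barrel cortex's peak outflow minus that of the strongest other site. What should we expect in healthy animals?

Review. Physiology predicts a clearly positive index, but the measurement depends on a large set of rapidly updated estimates. Rapid updating makes each estimate noisy, and the more of them there are, the more apparent relationships arise where none exists.

Sharing a filter among trials produces that rapid updating, and the nine lags multiply the opportunities for error. Because your index subtracts the strongest of 14 competitors, false outflow at any one of them can pull it down. As written, I would expect a value that is too small, and possibly indistinguishable from zero. Healthy cortex would seem to lack a dominant source, leaving little for a stroke to reduce.

This is a recognised weakness of joint fitting at high sampling rates with customary constants: the driver can disappear while the model continues to fit very well. Build the reference from individual-trial fits, with constants of 0.02–0.05, and average the connectivity before calculating the index. The peak will be somewhat delayed, but the index should be positive, which you can check with a 95% bootstrap interval across rats. If a shared filter at the full rate is essential, try constants near 0.001, although that option is less tested and gives up the speed that makes joint fitting attractive.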